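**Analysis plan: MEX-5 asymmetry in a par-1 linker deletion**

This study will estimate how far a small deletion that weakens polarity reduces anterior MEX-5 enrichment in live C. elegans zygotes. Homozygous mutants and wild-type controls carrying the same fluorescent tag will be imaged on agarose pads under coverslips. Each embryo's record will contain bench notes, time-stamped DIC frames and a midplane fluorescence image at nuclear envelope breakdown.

**Eligibility.** Inclusion will depend on stage at coverslip contact, assessed immediately by DIC before fluorescence is viewed. Zygotes of either genotype must already have reached maternal pronuclear migration without having passed envelope breakdown. The presence of two unmet pronuclei will not suffice. Younger or unclassifiable embryos will be excluded even if they subsequently develop normally.

**Rationale.** This criterion selects embryos that polarized in utero. Compression during polarity establishment can make weak mutants variable while leaving wild type largely unaffected, so uniform mounting alone is inadequate. The evidence is limited to one other par-1 allele, and we assume no direction of effect.

**Outcome.** We will compare genotypes on (A − B)/(P − B) at breakdown only. A and P denote mean intensities in fixed anterior and posterior windows of a length-normalized axial stripe, and B denotes untagged-embryo background. Embryos treated with par-1 RNAi should score near one.

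**Sensitivity check.** Ratios will be plotted by mounting stage. A shift or excess scatter among the earliest eligible mutants will trigger a later cutoff for all groups, confirmed in newly collected embryos.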